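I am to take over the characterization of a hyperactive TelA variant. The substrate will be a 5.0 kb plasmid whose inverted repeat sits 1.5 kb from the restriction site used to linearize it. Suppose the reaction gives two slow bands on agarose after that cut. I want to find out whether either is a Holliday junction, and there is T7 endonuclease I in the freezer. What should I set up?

I need two sets of predictions. Textbook cleavage gives paired arms at 3.0, 5.0 and 7.0 kb. But this nuclease can reduce junctions from hyperactive TelA mainly to single arms, here 1.5 and 3.5 kb. Looking only for the first set could make me throw away a real junction.

I'll excise the two slow bands separately, which also removes the substrate that would hide a 5.0 kb product. Each gets 3 units at 30 °C for 2 to 10 minutes, followed by native agarose electrophoresis.

Arm-length fragments could have other origins, so I'll run each species untreated and expose unreacted linear plasmid to the nuclease. I must also establish that the variant doesn't do ordinary telomere resolution. Any 1.5 or 3.5 kb band in those checks has to be traced first.

Single arms won't reveal how the sites paired, but that isn't my question. With clean controls, I'll count a slow band as a branched junction if the nuclease removes it and leaves linear DNA whole, whichever set of fragments appears.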